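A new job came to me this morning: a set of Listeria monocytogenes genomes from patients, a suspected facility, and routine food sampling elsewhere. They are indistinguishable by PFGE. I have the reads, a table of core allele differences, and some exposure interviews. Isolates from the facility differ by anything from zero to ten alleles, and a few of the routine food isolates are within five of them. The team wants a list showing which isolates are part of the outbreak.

What catches my eye is that some outside isolates are nearer to the facility's isolates than those are to each other. No cutoff can be trusted across that overlap. They could be members, or the same lineage living at another producer. UPGMA could pull them in either way, because it treats all branches as changing equally fast.

I need shared ancestry to decide this. I'll merge assembly-based and assembly-free calls, since the latter alone may miss the few loci that matter, and skip missing loci pairwise. Next comes neighbor joining, which tolerates unequal rates, rooted on an isolate of the same sequence type with another PFGE pattern. My draft list will be the clade containing the facility isolates and linked patients.

I won't release it until whole-genome MLST or SNPs back it up, even for the closest matches. Neighbor joining has only a thin record on this problem, so I'll check that known unrelated isolates stay out, note which variants exclude them, and weigh the interviews and traceback before signing.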